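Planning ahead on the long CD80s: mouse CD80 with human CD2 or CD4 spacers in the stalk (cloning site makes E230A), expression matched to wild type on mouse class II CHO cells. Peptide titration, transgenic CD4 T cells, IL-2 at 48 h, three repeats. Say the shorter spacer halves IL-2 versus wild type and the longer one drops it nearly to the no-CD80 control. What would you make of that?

My first thought is about what CD28 would encounter. With the spacers in the stalk, the IgV binding domain stays intact at the tip and is simply held farther from the membrane. Normal CD28–CD80 pairs span about the same gap as TCR bound to peptide–MHC, roughly 15 nanometres, so adding several nanometres or more should make it harder for both to work in the same close contact.

I do wonder about E230A, since wild type lacks it and it therefore travels with the spacers. But it lies at the membrane-proximal end of the ectodomain, well away from the CD28 binding face. To explain the result, that one alanine would have to substantially disturb folding or presentation, which seems unlikely for a junction residue in a protein reaching the surface at matched levels. It is also shared by both long forms, so it doesn't readily explain why one halves IL-2 and the other nearly abolishes costimulation.

Could the spacers themselves spoil binding? The longer one would have to largely disable a separately folded domain some distance away. Immunoglobulin domains generally tolerate this kind of fusion, so I think that is unlikely too, and comparable CD28-Fc staining would confirm it easily. The spacers may differ in flexibility, which means I wouldn't convert domain number into an exact distance.

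I would take the result as good evidence that CD80 costimulation depends on ligand length, with progressively longer forms supporting less IL-2, particularly if the order holds across the nonsaturating peptide doses. The likeliest explanation is that elongated CD28–CD80 pairs fit poorly into the close contacts where TCR signalling occurs and CD45 is excluded. IL-2 alone wouldn't establish that mechanism, which would need imaging of the contact, but the length interpretation stands and I wouldn't rebuild the constructs over E230A.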